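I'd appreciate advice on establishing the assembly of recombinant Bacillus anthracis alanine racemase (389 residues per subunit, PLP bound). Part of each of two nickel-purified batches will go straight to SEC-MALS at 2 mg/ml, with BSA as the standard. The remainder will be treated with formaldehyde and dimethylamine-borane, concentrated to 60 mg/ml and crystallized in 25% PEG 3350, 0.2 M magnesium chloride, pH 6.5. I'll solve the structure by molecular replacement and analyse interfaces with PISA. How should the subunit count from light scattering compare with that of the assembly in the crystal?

Bacterial alanine racemases build each active site from the barrel of one subunit and the C-terminal domain of another, so the expected assembly is a tightly associated dimer of roughly 87 kDa, plus tags.

The two measurements use chemically different samples, since only the crystallized portion is reductively methylated. Dimethylation preserves lysine's positive charge and adds just 28 Da per amine. It can change lattice contacts, and the borane could reduce some of the PLP aldimine, but changing the subunit count would require disrupting an interface of several thousand square ångströms. That is unlikely.

Concentration also differs considerably. However, 2 mg/ml is roughly 45 µM in subunits, and several micromolar should remain after column dilution, probably enough to maintain this dimer. Additional contacts formed at 60 mg/ml in PEG should be much smaller than the true interface and readily distinguished by PISA.

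The two counts should therefore agree at two subunits. SEC-MALS should give about 85–90 kDa for both batches, and PISA should identify a head-to-tail homodimer. The asymmetric unit may contain a different number of chains, so the comparison should use the assembly generated with crystal symmetry.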